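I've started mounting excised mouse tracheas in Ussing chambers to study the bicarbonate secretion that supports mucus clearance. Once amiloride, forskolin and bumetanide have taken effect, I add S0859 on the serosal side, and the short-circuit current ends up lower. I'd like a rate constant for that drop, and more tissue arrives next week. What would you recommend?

Most people would fit an exponential from the moment of addition, but an opposing current may distort it. In human bronchial cultures, S0859 briefly raises current despite CFTR block, probably through calcium-activated chloride channels.

Time any such rise in CFTR-blocked tracheas, then fit beyond it. Use CaCCinh-A01 only if it removes the rise while sparing your forskolin response. In mouse trachea, it can block that response, and a transient can persist at 30 µM. Don't subtract the blocked trace unless it regains baseline, since S0859 can still lower current here and you would discard true inhibition.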